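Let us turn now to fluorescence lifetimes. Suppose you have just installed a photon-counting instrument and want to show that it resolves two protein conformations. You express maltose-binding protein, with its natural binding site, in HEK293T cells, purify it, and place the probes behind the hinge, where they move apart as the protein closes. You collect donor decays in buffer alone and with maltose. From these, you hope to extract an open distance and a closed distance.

A quick analysis could put the open distance roughly 4 Å too long and blame the instrument for detecting no movement. Yet both cuvettes may contain closed protein. MBP from these cells appears to retain a cellular ligand despite thorough washing, and measuring lifetimes does nothing to remove it. So use the W340A mutant, whose weaker pocket lets it open. Because its maltose Kd is near 280 µM, close it with 10 mM. This explanation rests on little evidence, so verify that maltose lengthens the donor lifetime, to a plateau and by about the predicted amount.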